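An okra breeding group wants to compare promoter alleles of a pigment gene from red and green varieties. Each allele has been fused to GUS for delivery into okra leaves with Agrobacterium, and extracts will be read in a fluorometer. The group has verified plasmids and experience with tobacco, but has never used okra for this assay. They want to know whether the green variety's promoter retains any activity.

Compare LBA4404, EHA105 and GV3101 in okra for both reporter output and wound response, then use one strain for every allele. The reason follows from a simple model:

Reading = B + D × P × W.

Here B is background, D is delivery efficiency, P is normal promoter activity and W is the effect of infection on that promoter.

First, D must be large enough to lift a small P above the scatter in B. Strain can change output by an order of magnitude. In upland cotton cotyledons, expect LBA4404 to yield about ten times as much as GV3101 and four times as much as EHA105. Those estimates are thinly supported, and the order can reverse between species, so neither a cotton nor a tobacco protocol settles the choice for okra.

Second, D cancels between alleles only if inoculation is uniform. Start with cells at OD600 0.8–1.0 in half-strength MS (pH 5.8), 3% sucrose and 165 µM acetosyringone. Degas briefly and add 0.01% Tween 20. Confirm this mixture locally, since it is tailored to EHA105 in cotton. Sample the stronger and weaker alleles after three, four and five days, choosing the best separation from background in healthy leaves.

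Third, B must be removed. Use intron-containing GUS to prevent bacterial expression, assay at least three independent plants per allele, and subtract the same strain's promoterless activity, all in 4-MU per minute per milligram of protein.

Fourth, W need not cancel, because alleles may differ in defense motifs such as W-boxes. In cotton, both LBA4404 and 0.03–0.05% Silwet L-77 increase wound signaling, making EHA105 with Tween the compromise. Validate okra counterparts of the wound marker GhWRKY40 and reference GhUBQ7, then calculate qRT-PCR induction over untreated plants as 2^(−ΔΔCt). Retest any allele difference involving defense motifs under gentler conditions.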